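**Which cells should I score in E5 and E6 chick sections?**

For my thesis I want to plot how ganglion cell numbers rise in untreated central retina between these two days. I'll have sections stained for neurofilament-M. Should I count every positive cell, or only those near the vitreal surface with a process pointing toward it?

Both choices give a mixed count of precursors and young neurons, and you should label it that way. Neurofilament-M appears in precursors of all neuronal classes there at E5–E6, and amacrine and horizontal precursors head for the vitreal side as well.

For your ganglion cell curve, try Islet1-positive cells lacking Prox1, sampled at a consistent position and plotted by Hamburger–Hamilton stage. By E6, cholinergic amacrine cells share that profile and could inflate the rise, so exclude choline acetyltransferase-positive cells or cross-check that time point with Brn3a.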